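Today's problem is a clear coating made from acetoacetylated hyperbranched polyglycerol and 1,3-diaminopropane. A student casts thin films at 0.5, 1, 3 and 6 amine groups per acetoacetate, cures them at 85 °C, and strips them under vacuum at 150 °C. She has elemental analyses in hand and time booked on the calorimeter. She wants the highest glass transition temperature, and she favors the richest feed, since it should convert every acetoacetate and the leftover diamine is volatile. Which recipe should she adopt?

She should start near 1.0 to 1.2, and the reason lies in what a diamine does when only one end is attached.

At high feed, many diamines are in that position. She is counting on transamination to turn them into bridges as the surplus evaporates. With long diamines that works, and Tg rises to a plateau. But count the ring that forms if the free amine attacks the nitrogen-bearing carbon of its own enamine. A spacer of n atoms gives n + 3, so hers gives six, a very favorable size. This cyclic aminal uses up an acetoacetate, links no chains, and apparently survives hot vacuum even in thin films. She should expect Tg to peak near stoichiometry and then fall.

What should she do? If she can, she should choose a longer diamine. Otherwise, she should add closely spaced feeds between 1 and 2.5, because her series jumps over the likely maximum, and run a long diamine alongside as a control.

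Next, she takes infrared spectra before and after stripping. Enamine bands near 1649 and 1597 cm⁻¹ should replace the ketoester bands at 1739 and 1714. If 1739 returns at high feed with a band near 1238, suspect aminal. Unreacted acetoacetate would show the ketone at 1714 too. She also records the width of each glass transition, which can be unusually broad.

What about those elemental analyses? Nitrogen can look stoichiometric while Tg falls, because analysis cannot tell a ring from a bridge. She needs swelling or rubbery modulus for that.

To test whether exchange survives, she can use fast scanning calorimetry, cooling at 0.005–0.1 K/s and heating at 50–1000 K/s, and seek a second endotherm above Tg. For each event at temperature T and heating rate β, ln(β/T²) against 1/T has slope −Ea/R.

The aminal explanation is probable, but its evidence is indirect and comes from one polymer, so she must locate her own maximum.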